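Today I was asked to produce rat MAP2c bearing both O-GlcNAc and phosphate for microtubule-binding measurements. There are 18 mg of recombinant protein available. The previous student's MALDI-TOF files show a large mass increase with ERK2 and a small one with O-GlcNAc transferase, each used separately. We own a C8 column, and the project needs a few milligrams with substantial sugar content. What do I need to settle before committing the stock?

My main concern is keeping a way to enrich the incomplete sugar product. With tau, C8 can do that before phosphorylation, but gives no detectable enrichment afterward. Phosphorylating tau first buys only about 1.4-fold more glycosylation, while glycosylating first hardly alters total ERK2 phosphorylation. That makes sugar first my working plan, although I cannot assume MAP2c behaves identically.

I will glycosylate a small portion and collect narrow cuts across its C8 peak. Subtracting the unmodified mass and dividing by 203 Da will give each cut's mean sugar count. If the counts vary clearly, I have a usable separation. Next I will desalt the best cut and give it ERK2 alongside unglycosylated protein, counting phosphates as the further gain divided by 80 Da.

If both checks pass, I will scale up, save the sugar-rich cuts, and desalt the poor ones for another round of transferase and chromatography. The kinase will go into the combined enriched pool at the very end. If the sugar counts are flat, I need another separation before spending more protein.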